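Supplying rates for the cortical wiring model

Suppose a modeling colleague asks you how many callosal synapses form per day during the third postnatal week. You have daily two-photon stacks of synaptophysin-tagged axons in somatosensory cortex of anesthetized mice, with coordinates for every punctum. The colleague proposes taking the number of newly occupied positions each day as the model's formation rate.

1. Hold off on supplying that rate. Some puncta, even large ones, relocate within minutes, so newly occupied positions can overstate formation.
2. Match the first and last stacks of 30-minute movies, sampled every 30 seconds, at your youngest and oldest ages. The intervening frames expose false turnover from moves, splits and merges.
3. Supply daily punctum gains only if false turnover is negligible and stays so over several hours, since travel can accumulate.
4. Otherwise, or without movies, supply the change in count/volume. Have the modeler fit it as puncta gained minus puncta lost.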